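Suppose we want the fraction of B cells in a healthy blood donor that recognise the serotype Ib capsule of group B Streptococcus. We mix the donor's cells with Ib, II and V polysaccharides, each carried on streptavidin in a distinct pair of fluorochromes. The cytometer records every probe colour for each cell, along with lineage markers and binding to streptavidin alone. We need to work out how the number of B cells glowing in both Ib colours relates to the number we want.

Write the observed count as N = S + R + G, where S is specific cells, R is reagent binders, and G is B cells apparently binding the capsule's sialic acid through Siglecs. Decoy and dual-colour gates reduce R. However, G cells are B cells binding the polysaccharide, so they survive these gates and the dump channel.

To bring N towards S, reduce G with 10 µg/mL anti-Siglec-9 before staining, then count cells showing only the two Ib colours. Evidence is limited, so check that blocking reduces multi-serotype binders while sparing single-serotype cells.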